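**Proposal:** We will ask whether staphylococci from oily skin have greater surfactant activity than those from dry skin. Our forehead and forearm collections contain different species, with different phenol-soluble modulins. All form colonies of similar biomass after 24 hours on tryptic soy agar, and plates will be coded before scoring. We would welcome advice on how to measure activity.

**Review:** Unequal growth is the usual objection, but your similar biomasses answer it. I am more concerned that the groups make different molecules, since an assay sensitive to some second property can turn that difference into an apparent difference in strength. Heat-set legume gels, for example, can test soft, probably because of trapped bubbles, and be blamed for a weak protein network.

With the customary oil-mist halo, that second property is mobility. If forehead isolates make less soluble peptides, these would probably remain near the colony, and you might wrongly conclude that oily skin harbours weak producers.

Halos alone can misrank staphylococci, so measure every isolate by drop spreading too. Grow two sets of plates, and spray one for halos. From the other, vortex each colony for 10 seconds in 500 µL of sterile water. Measure the diameter of a 20 µL drop after one minute on Parafilm, including water and 1% SDS controls. Compare the skin sites separately by each assay, and base claims about activity recoverable from colonies on the drops.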